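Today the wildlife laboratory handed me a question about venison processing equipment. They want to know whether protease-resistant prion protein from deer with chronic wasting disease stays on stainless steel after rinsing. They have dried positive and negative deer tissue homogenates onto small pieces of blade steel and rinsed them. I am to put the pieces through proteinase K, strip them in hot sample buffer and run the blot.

Since I will be digesting on the metal, I cannot insist on the usual 6–8 kDa drop. Resistant protein might just give fainter bands in the same place, and I would wrongly call the steel clean. I will run positive and negative pieces with and without enzyme, plus free homogenates to verify digestion. If the negative pieces go from strong to blank while the positive pieces keep bands at either height, I will report resistance. This behavior is known only from a mouse-adapted strain on beads, so my paired lanes must establish what deer material does.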